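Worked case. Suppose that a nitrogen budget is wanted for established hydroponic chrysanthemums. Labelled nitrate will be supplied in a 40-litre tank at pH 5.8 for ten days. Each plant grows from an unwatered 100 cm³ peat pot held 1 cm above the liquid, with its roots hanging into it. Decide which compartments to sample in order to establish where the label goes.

A compartment can be omitted from a budget only if nothing carries material into it. Physical separation is weak assurance when wet strands cross the boundary, because surface tension packs them into a cord whose internal spaces conduct liquid, along with whatever is dissolved in it.

Here the roots can deliver labelled solution to the peat without absorbing it. If disappearance from the tank were credited to the plants, uptake would be overstated. If tissues were analysed too, the shortfall might be blamed on gaseous loss.

The peat must therefore be sampled along with plants and solution. Three adhering roots can be enough to maintain more than 70% water by volume, or over 70 mL in this pot, whereas unconnected peat may hold under 30 mL.

Before moving any plant, count the pots with continuous wet bundles, with separate roots, and with no roots in solution. Lifting first can create bundles. Measure water and label in root-free peat from every class, multiply each class's mean label per pot by its number of pots, and enter the sum in the budget.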